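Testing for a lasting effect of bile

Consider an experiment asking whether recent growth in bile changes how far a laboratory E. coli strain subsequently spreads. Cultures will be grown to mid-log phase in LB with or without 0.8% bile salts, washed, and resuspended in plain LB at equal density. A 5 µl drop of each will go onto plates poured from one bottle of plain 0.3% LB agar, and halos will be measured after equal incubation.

The ordinary halo comparison is appropriate here. Trouble arises when bile is an ingredient of the plate, where it can reduce firmness and increase halo width. In such experiments the gels must be compared before extra spread is credited to motility, and adding agar is the first correction to try.

In this design, bile is confined to the growth broth and washed away. Both populations enter the same gel, leaving no difference in firmness to correct.

Spot the cells promptly after washing, assign plates to treatments at random, and incubate them together. Measure diameters at the same time point and repeat with independent cultures. A reproducible difference shows that prior exposure affects later spreading, with growth and swimming measurements needed to attribute it to motility. Pre-exposed cells can also spread just as far as untreated ones. That result leaves behaviour during exposure unanswered, since a response could have faded or never have existed.

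For the question posed, use the single batch of 0.3% agar without adjustment and compare the halos directly.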